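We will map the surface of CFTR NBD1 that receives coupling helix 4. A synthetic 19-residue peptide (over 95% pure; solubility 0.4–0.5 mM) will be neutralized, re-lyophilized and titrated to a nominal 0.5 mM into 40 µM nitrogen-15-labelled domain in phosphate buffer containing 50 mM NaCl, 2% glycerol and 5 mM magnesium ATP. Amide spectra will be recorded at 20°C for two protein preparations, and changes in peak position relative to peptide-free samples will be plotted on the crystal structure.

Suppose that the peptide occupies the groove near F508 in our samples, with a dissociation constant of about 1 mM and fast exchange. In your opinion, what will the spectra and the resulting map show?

The spectra should show a subset of amide peaks moving progressively as peptide is added, and the map should show a patch in and around the groove near F508. The shifts will be modest and will not reach a plateau.

The main question is whether such weak binding gives enough occupancy before the peptide reaches its solubility limit. Peptide is in large excess over the 40 µM protein, so the bound fraction is approximately its concentration divided by the sum of that concentration and the dissociation constant. This gives about 33% at 0.5 mM, or 29% if only 0.4 mM dissolves. That difference would scale all the shifts down slightly without changing which residues respond most.

In fast exchange, each amide gives one peak at the population-weighted position, so peaks will travel along straight lines for about a third of their full displacement. As a rough illustration, fully bound proton shifts of 0.1–0.2 ppm would appear as 0.03–0.06 ppm, well above the usual precision of a few thousandths of a ppm. Most other peaks will stay put. Neutralizing the peptide limits pH artefacts, and the second preparation will show which small changes reproduce.

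The edges of the patch may be underrepresented, and a few residues outside it may respond indirectly. The titration will constrain the dissociation constant only loosely, but locating the surface does not require saturation. The design is adequate for its stated aim.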